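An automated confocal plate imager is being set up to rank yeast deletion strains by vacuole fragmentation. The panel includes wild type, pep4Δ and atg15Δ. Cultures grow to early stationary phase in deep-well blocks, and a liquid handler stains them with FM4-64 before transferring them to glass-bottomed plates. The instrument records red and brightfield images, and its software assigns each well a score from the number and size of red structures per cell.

Most people would first program one 30-minute chase for the whole plate. To see why that fails, consider where the signal comes from.

Dye passes from the surface through endosomes to the vacuole. At time t after washing, its fractions in those places satisfy

S(t) + E(t) + V(t) = 1.

The software treats everything red as vacuolar, which is reasonable only when S and E are small. Half an hour achieves this in log phase, but early stationary wild type calls for about 3 hours. In pep4Δ and atg15Δ, S and E often remain substantial even then. A shared chase can therefore rank slow delivery as fragmentation, so t must be chosen by strain. The procedure follows from this.

1. Choose an imaging age T from growth curves measured in the blocks.
2. Pulse pilot wells with 2 µM dye for 5 minutes, wash, and chase at 30 °C. Use each culture's cell-free spent medium throughout, since fresh medium may suppress internalization of vacuolar membrane proteins.
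3. Read wild type at about 3 hours and mutants at 3, 4 and 5 hours. Tally cells with clear rims and cells with surface or punctate dye. Define c as each strain's shortest chase giving rims that reliably match brightfield.
4. Because protein turnover continues during the chase, hold T constant and set **washout time = T − c**. If T is 32 hours, chases of 3 and 5 hours begin at hours 29 and 27. Include wild-type wells on the longer schedule.
5. If no chase works, find vacuoles by brightfield or an independent marker, and report the incompletely labelled fraction. Verify that any protein marker stays on the membrane at this age.

This argument cannot supply c itself. The delays are known only from limited qualitative evidence, and neither longer chases nor stronger pulses are proven remedies, so repeat the pilot when the medium or background changes.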